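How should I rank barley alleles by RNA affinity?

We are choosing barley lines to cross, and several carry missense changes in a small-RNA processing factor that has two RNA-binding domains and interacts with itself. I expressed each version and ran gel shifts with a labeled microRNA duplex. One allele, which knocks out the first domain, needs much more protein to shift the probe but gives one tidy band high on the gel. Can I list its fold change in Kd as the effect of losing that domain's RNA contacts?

Best answer: One band can contain many copies of a protein. When a self-associating protein loses a working RNA-binding domain, it may bind more weakly yet form a bigger, slower complex, apparently by multimerizing. Your fold change could therefore mix lost contacts with altered assembly.

Size both wild-type and mutant complexes by gel filtration at three or more protein concentrations across each binding transition. Mass that climbs with concentration points to multimers. Credit the Kd difference to the domain only if stoichiometries match. If they differ, list apparent Kd and size together.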